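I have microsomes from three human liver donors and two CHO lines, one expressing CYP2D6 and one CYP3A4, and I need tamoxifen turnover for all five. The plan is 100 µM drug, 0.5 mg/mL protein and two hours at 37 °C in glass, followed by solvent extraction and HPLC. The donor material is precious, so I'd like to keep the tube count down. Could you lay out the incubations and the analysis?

Most people would make one no-NADPH control from the plentiful CHO material and subtract everything from it. That fails here. Without cofactor, expect to lose about half the tamoxifen with liver microsomes and much less with CHO microsomes, even in glass at equal protein. The gap could become a donor's entire apparent turnover. Buffer alone also loses about half, so using it instead would hide CHO metabolism. Sticking to vessels and pipettes is an untested explanation, and the drug may also come out of solution.

Give each preparation its own control. Other laboratories work this way, although the two designs have not been compared side by side.

1. Set up all five preparations in replicate with and without NADPH, keeping everything else identical. Add a microsome-free blank. Replicates of one batch can use the same control set.
2. Incubate, sample and extract all tubes alike. Record measured tamoxifen concentrations next to the nominal 100 µM, since the loss will still occur.
3. Within each preparation, calculate percent depleted as 100 × (parent without NADPH − parent with NADPH) / parent added.
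4. Report a difference within replicate scatter as unresolved. Accept depletion as it stands where it far exceeds a small, reproducible control loss.
5. Where background loss or scatter rivals depletion, as is likely for the donors, measure metabolites against authentic standards. Subtract any found in that preparation's control and treat totals as lower bounds. Check product recovery in each preparation before comparing them.

To save material in later runs, first incubate each candidate for sharing in triplicate without NADPH, using your exact conditions, sampling and extraction. Measure parent at the start and end against the same dose prepared directly in extraction solvent. This reveals whether losses differ, without telling you why. Share a control only among preparations whose differences and scatter are both small relative to the depletion you need to detect.

If a donor ends up with only an unchecked, borrowed control and no metabolite data, report the drug recovered and give no turnover value, even a tentative one. For this first run, budget for five sets of controls.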